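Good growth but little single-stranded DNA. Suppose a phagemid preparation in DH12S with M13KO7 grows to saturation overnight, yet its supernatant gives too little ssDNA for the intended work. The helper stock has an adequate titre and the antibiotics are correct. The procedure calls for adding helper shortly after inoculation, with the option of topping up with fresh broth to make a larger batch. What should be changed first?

Change the timing and omit the top-up. Infection at OD600 0.05–0.1 costs several-fold in yield, and later dilution can cost all of it. Additional helper fixes neither. If helper replication falls behind cell division, late growth would contribute little product. Bring the final volume to about 0.6, add 3–5 phage per cell, and continue through selection and overnight growth undiluted. This helps in some laboratories more than others, so run old and new procedures together at 20 mL, comparing equal supernatant volumes for ssDNA by gel. Switch if the new one gives more.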